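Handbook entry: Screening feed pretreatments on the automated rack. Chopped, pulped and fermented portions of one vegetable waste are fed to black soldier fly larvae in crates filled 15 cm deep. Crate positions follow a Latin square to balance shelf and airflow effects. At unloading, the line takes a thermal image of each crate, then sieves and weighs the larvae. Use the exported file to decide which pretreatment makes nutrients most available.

A quick ranking by weight could label a pretreatment indigestible when it actually overheated the larvae. Wet feeds warm themselves at different times, and gaps exceeding 20 °C can close before unloading. Balancing positions does not remove heat made inside a crate, and the camera sees only the final surface.

1. Log every crate's core temperature from loading onward. This is the essential record, because early peaks cannot be recovered afterwards.
2. Check pH, edge temperature and larval position daily, since acidity also shifts and larvae may escape a hot centre.
3. Weigh a sample daily, so that slow growth can be lined up against heating.
4. Compare the height, timing and length of peaks. Similar curves ease the concern. Different curves mean the ranking reflects both the feed and the conditions it produced.
5. To isolate heat, rerun each pretreatment cooled and uncooled at equal ration, moisture and density, verifying that the cooled curves coincide. How much weight heating costs is not established, but a narrower gap under cooling points to heat.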